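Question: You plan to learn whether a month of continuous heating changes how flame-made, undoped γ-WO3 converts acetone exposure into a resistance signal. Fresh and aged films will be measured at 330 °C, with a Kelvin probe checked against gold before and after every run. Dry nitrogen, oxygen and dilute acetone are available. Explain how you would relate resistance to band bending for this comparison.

Model answer: Probe drift over a month is the obvious concern, but the gold checks cover it.

The harder matter is that band bending is seen only within a total, so isolating it tempts us to decree that the other terms are zero. A fit then loads their variation onto whatever remains. Likewise, treating DNA-based livestock predictions as noiseless should push their errors into the genetic variance and make them seem less accurate.

The customary oxygen calibration decrees zero affinity change. If that is false, each film's reference slope is distorted, perhaps differently, and an ageing effect on acetone sensing could be invented or concealed.

This oxide can indeed give a non-monotonic relation between resistance and work function in dry O2/N2, possibly because oxygen adsorbs without ionising. I would leave that series unfitted unless both quantities rose reversibly, with ln R linear in φ. Acetone at constant oxygen can still be log-linear, making its slope the better guide. I would measure about 0.2–50 ppm in dry air, fit each film to ln(R/R_air) = Δφ/(mkT) with kT = 52 meV, and compare m between fresh and aged films.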